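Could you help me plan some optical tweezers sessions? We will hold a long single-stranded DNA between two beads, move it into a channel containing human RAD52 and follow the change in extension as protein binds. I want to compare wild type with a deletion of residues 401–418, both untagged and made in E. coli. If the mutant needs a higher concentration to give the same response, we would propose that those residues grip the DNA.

Sort both proteins by ring form before you book the instrument. RAD52 can assemble into open and closed rings that give the same SDS-PAGE band. In one lab's hands, your deletion raises the closed share, and closed rings bind single-stranded DNA around tenfold more weakly. Your tether samples whatever mixture fills the channel, so a weaker response could simply reflect fewer open rings.

1. Check your own stocks, because labs disagree and some preparations show closed rings alone. Use high-resolution cation exchange with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant.
2. Pause the gradient at the first peak for five column volumes, then continue. Open rings come off first, at about 0.278 M for untagged wild type, although the mutant may shift.
3. Gel-filter each pool separately and assign its form from electron microscopy class averages. Mass photometry cannot make this distinction.
4. Match nominal ring concentrations, counting ten subunits per open ring and eleven per closed ring.

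Record matching pools, ideally open against open, and propose a binding role only if the defect persists.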